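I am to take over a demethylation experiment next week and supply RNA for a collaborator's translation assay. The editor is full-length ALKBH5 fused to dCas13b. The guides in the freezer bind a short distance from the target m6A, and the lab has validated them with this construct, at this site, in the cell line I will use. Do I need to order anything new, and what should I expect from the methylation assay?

My first thought is about guide placement. When inactive Cas13a carries only the ALKBH5 catalytic domain on a short linker, guides beside an m6A can fail while guides covering it work. If I had that editor, I would design spacers across the adenosine.

Mine, however, is the full-length enzyme on dCas13b. A tethered enzyme's reach depends on the construct's geometry, and these offset guides are already validated for this construct, site and cell line. I have no reason to redesign them.

I will express the editor under the established conditions and measure the site by SELECT, the elongation and ligation qPCR assay. I will include cells without editor expression, a non-targeting guide and the same guides with the inactive H204A fusion.

I expect more SELECT product with the active editor after normalising to the transcript's abundance, which means less methylation. I should not assume complete removal or report the percentage rise as the fraction removed. If H204A gives the same rise, I cannot call it demethylation.

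I will go ahead with the offset guides in the freezer.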